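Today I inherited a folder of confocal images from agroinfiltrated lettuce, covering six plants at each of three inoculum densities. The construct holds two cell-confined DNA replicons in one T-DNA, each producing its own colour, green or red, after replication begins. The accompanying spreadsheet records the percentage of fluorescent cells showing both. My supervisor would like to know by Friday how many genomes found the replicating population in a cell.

The natural first move is to put each spreadsheet fraction into λ = 4 artanh(f). But that assumes each colour supplies half the founders, and one T-DNA only equalises delivery. If founding is lopsided, doubles become rarer and my answer could be about half the true value. The spreadsheet alone gives me a floor.

So I need to reopen the images and tally green-only (G), red-only (R) and double (B) cells for every plant and density. The fraction of red cells lacking green estimates exp(−λg), giving λg = ln(1 + B/R). Likewise, λr = ln(1 + B/G). Their sum is λ, and the green share is p = λg/λ. Comparing total green with total red cells would understate any skew.

The scarcer single-colour class will limit my precision, and I will bootstrap by plant. I will report p, λ and the mean per fluorescent cell, λ/(1 − exp(−λ)), as averages under independent Poisson founding. A steady λ across densities would argue against delivery being limiting, though I should also request a non-replicating co-delivery control.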